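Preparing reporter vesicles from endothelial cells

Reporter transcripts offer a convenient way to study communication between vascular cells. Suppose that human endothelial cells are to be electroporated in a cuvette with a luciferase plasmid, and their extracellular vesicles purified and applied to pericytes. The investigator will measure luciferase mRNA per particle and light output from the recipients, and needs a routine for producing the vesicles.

Begin by measuring when the transcript appears in vesicles, and set the harvest from that measurement. Starting at electroporation, collect and replace the medium every 4 h for 24 h. Purify the vesicles from each interval, count them, and assay their DNase-treated RNA by RT-qPCR. A parallel reaction lacking reverse transcriptase exposes any plasmid carried over.

The customary approach is to wait a day and accept strong cellular expression or plentiful particles as signs of success. Yet cells can continue to express a transcript and shed vesicles after loading has declined. In human mesenchymal stem cells given plasmids by nanoelectroporation, vesicle mRNA crests at around 8 h and then falls quickly, whereas particle output crests at around 12 h and cellular mRNA remains abundant into the second day. Late vesicles therefore dilute the preparation.

That timetable is not established for bulk electroporation of endothelial cells, so neither an early peak nor a long delay should be presumed. For the pericyte experiments, collect across the intervals richest in vesicle luciferase mRNA, and include the interval of greatest release if its vesicles still contain the message.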